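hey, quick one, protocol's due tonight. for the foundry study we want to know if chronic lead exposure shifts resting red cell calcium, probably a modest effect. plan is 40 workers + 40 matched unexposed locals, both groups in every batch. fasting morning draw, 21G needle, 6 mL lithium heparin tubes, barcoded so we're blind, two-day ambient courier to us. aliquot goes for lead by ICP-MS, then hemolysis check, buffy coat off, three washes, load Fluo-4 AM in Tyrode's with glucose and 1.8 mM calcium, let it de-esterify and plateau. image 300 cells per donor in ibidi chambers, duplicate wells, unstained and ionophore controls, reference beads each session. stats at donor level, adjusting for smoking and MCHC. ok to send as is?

Before thinking about the imaging, I want to trace what a red cell goes through in that courier box. Heparin supplies no fuel, and the cell shares a fasting glucose supply with leukocytes and platelets. At a rough estimate, that supply runs out within the first day, sooner in warm weather. ATP then falls, the calcium pump slows, and calcium leaks in from plasma, since heparin does not chelate it, although not every lab finds the same calcium rise in stored cells. Rising calcium can open Gardos channels, shrinking the cell and promoting membrane damage.

Would the glucose in Tyrode's undo this? It may restore some pumping, but a fluorescence plateau does not show that the cell has returned to its circulating state. Having both groups in every batch does not rescue the comparison either, because lead-exposed cells may tolerate starvation differently. Shipping could therefore create a group difference or bury a modest real one. The hemolysis check misses depleted but intact cells, and adjusting for MCHC cannot reconstruct their original calcium.

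I also wonder what the dye meets inside the cell. Most blood lead resides in red cells, and Fluo-4 can bind lead and fluoresce. Most of that lead is protein-bound, so interference may be small, but it would track exposure exactly, and neither beads nor ionophore controls would identify it. The needle and washes worry me much less, since brief mechanical calcium entry should settle during de-esterification. Hemoglobin quenching is reasonably addressed by your MCHC adjustment.

I would make two changes before sending it tonight. First, replace the two-day shipment for the calcium samples with loading and imaging within roughly four hours of the draw, either near the foundry or by bringing donors to you; the ICP-MS aliquot can still travel. Second, test a few high-lead and control samples with and without TPEN, which binds lead while largely sparing calcium. I am quite confident that the delay is a serious risk, and much less sure that lead interference will matter.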